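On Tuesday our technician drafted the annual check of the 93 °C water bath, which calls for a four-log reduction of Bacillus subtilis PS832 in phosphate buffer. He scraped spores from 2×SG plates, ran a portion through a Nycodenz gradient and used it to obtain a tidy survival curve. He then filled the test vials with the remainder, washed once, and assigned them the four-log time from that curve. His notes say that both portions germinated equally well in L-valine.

These vials could fail in a perfectly good bath. Spores given one wash generally take longer to kill with wet heat than their gradient-cleaned siblings, and plate growth widens the difference. Equal germination does not make them interchangeable, nor would equal core water and calcium dipicolinate.

He should rerun the time course with once-washed spores in the buffer at 93 °C, read off the four-log point, and add warm-up time and a batch margin. He should then confirm it at the bath's coldest spot. The evidence is too sparse to support simply scaling his first curve.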